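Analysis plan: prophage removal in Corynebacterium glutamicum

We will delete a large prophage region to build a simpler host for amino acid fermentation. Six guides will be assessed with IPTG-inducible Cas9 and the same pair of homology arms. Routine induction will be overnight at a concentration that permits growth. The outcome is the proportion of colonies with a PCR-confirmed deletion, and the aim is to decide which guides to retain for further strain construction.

A zero under routine induction will be treated as provisional. With copper-inducible Cas9 in Myxococcus xanthus, a brief dose far above the growth limit brings some otherwise unproductive guides to roughly 1–2% deletions. Support is slim and confined to one cluster, so transfer to our species and inducer must be tested.

For each guide scoring zero, one preculture will supply an uninduced, a mildly induced and a pulsed culture. The pulse will last one generation at about five times the IPTG concentration that stops this strain's growth. That multiple is a first guess, to be tuned against survival and deletion frequency.

All cultures will be plated generously without IPTG. We will report viable counts and PCR-confirmed deletions among about 300 colonies per culture. The comparison will be repeated independently, because a margin of several colonies may be sampling noise.

Where too few cells survive, we will retest with a shorter or weaker pulse. Where survival is adequate, a higher deletion fraction will mean retaining the guide and adopting the pulse, and continued absence of deletions will mean replacing it.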